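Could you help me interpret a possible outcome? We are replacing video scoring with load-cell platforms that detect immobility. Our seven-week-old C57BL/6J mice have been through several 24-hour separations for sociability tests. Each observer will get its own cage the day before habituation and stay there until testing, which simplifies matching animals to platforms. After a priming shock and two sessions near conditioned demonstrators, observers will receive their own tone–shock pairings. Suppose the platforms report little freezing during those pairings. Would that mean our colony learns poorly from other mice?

Keep the observers with their cagemates before and between sessions. Young C57BL/6J observers with a history of day-long isolations freeze less when housed alone from the day before habituation until testing, and the drop falls mainly in their own tone–shock trials. A platform will register that loss just as a camera would. Low readings under your plan could therefore reflect housing, and would not establish that the colony learns poorly.

Here is how I would run it.

1. Identify mice by ear or tail marks, and leave them in their established groups, for example four to a cage.
2. Check the platform's immobility threshold against some hand-scored video. This validates the instrument, although it cannot restore freezing lost through isolation.
3. Separate mice only for procedures. About 15 minutes alone before testing still leaves the enhanced freezing in place.
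4. Include observers exposed to tones only, as the reference for those that witness shocks.
5. Export the initial tone-only responses separately from everything after the first conditioning shock. Those early responses are the cleaner measure of socially acquired fear.

Expect more freezing during direct conditioning than you would get with individual cages.

Isolation might weaken the benefit of witnessing distress, or it might reduce conditioning or freezing regardless of what the mouse witnessed. If you need to know which applies, randomize cages from one cohort to group or single housing and run them together. Give both arms clean cages 24 hours before habituation. Have half of each arm witness pairings and half hear tones only, then condition everyone with a shock that keeps freezing below ceiling. A loss concentrated in the shock witnesses indicates a reduced observational boost, while an equal loss in both indicates a general effect.

The housing advice is the same either way, so judge your colony on group-housed observers and their tone-only controls.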